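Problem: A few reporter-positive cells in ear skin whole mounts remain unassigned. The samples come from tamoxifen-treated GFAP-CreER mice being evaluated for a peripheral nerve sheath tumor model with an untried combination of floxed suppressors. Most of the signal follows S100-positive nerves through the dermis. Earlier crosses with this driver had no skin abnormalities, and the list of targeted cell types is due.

Possible cause: Vessels run beside nerves, and S100 cannot identify their lining. At least one GFAP-CreER line recombines in rare skin endothelial cells, enough for angiosarcoma in most mice lacking Pten, Trp53 and Ptpn12, although Pten/Trp53 loss alone spares the vessels. Uneventful crosses therefore cannot exclude endothelium.

Remedy: Co-stain for CD31, trace vessels first, and check their cells for reporter in confocal stacks. Score about 3,000 endothelial cells across several mice, since finding none then bounds labeling near 0.1%. If any are positive, list endothelium and monitor mutants for dark skin lesions.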